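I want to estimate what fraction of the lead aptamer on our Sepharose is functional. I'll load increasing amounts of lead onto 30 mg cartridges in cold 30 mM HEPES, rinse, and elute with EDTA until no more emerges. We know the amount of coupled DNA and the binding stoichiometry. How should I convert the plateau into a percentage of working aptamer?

Slow release would ordinarily be the concern, but eluting to exhaustion takes care of it. Your calculation, though, treats everything around the binding pocket as inert. Solids carry countless minor attractions whose combined catch can be substantial. When DNA-coated beads are used to isolate a protein that reads one sequence, even beads with that sequence spoiled collect many proteins, including some of the wanted one.

For you, the extra catch is lead on the backbone and support. HEPES permits that binding regardless of sequence, so the plateau will overcount working molecules.

Collect the curve in a medium that suppresses the background, namely 5 mM MgCl₂ alone at pH 6.0. Condition and load at 4 °C, then wash with 5 mL of the same cold solution. At 30 ng, check for about 80% recovery, against about 10% on a matched poly-T cartridge. Then raise the load on both, subtract the control, and convert the remaining moles of lead using your stoichiometry and coupled DNA. Report it as an estimate of sites that hold lead through the wash.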